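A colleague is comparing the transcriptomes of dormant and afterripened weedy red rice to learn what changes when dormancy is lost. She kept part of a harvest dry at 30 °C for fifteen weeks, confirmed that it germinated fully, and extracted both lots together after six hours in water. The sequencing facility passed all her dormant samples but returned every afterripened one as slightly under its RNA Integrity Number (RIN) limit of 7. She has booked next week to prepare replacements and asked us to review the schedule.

Most people would extract again, perhaps after a longer soak. Neither step is likely to help. A few months of warm, dry storage can leave red rice about two RIN units below the dormant level of 8 to 9, and the deficit can outlast days of cold imbibition. Her intact controls, consistent replicates and complete germination point to the treatment itself. Replacements would make sense if the controls had slipped, the replicates were scattered or the scores were far below 6.

She should spend the week negotiating acceptance near 6, with the same degradation-tolerant library preparation for both lots. The expected gap rests on a single genotype, so her own readings should set the limit.

She should also imbibe both lots for about a week at 10 °C, confirming that neither germinates. This supplies low-RIN seeds held back from germination, a check she needs because statistical adjustment for RIN could also remove the dormancy signal. If those seeds cluster near the dormant ones, and expressed-gene counts and leading transcripts stay similar throughout, degradation probably does not explain a separate six-hour afterripened cluster.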